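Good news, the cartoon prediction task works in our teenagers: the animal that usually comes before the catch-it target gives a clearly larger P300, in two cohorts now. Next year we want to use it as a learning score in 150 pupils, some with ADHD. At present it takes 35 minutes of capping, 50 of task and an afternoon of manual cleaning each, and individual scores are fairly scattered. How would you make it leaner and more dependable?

I would cut to about a dozen electrodes, automate the cleaning, and let your two existing cohorts decide the task length. Check reliability and what the score measures first, because a strong group effect can still give a poor individual score.

Compute split-half reliability of the predictor-minus-control difference over many random splits, with Spearman-Brown correction, for the first 15, 20, 30 and all 50 minutes. Aim for 0.7 to 0.8 for correlational work. If you reach that, much of your scatter reflects real differences between pupils.

However, this P300 may track using the cue to prepare, so inattentive or cautious pupils could know the rule yet score low. Evidence is mixed, so check late trials in your cohorts, within pupils. Compare predictor and control trials matched on reaction time (targets must sometimes follow controls), then the fastest and slowest thirds of predictor trials. If the effect vanishes with matching but reappears with speed, call it a cue-use score. Either way, add a which-animal quiz to measure knowledge.

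- Keep Fz, Cz, CPz, Pz, P3, P4, POz, Oz, both mastoids and two eye channels. Active gel electrodes should take 10 to 15 minutes. Saline nets are better if you need dense coverage, but they dry out.
- Aim for 25 to 30 minutes of task in blocks of about four minutes, retaining at least 40 to 60 clean trials per condition. Trimming fillers saves time but changes the probabilities, so pilot it.
- Script a 0.1 to 30 Hz filter, bad-channel detection, blink regression and epoch rejection at around 150 µV peak to peak. Check it against your hand-cleaned results, then review only flagged recordings.
- Score mean amplitude over a parietal cluster in a window fixed from your earlier cohorts, since peaks are noisier. Pool comparable non-predictive animals as the control.
- Estimate individual effects with a trial-level mixed model, which pulls noisy scores towards the mean. Early-versus-late learning slopes are usually less reliable than the overall effect.

Pupils with ADHD may lose more trials, tire sooner and prepare less consistently, which can masquerade as weaker learning. Record medication timing, missed targets and retained trials, and check whether group differences also appear in the target P300.

Pilot the short version in about 20 pupils, including some with ADHD, and retest with new animals. If reliability stays below about 0.6, try two short sessions or, for a cue-use score, a composite with the reaction-time benefit. Failing that, keep the P300 for group comparisons.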